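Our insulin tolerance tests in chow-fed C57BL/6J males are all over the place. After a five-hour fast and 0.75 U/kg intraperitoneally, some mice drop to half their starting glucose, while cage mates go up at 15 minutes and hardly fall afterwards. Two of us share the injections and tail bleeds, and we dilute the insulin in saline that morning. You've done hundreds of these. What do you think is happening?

Most likely some injections are missing the peritoneal cavity and entering gut, fat or skin, leaving only the stress-induced glucose rise. Sort your existing curves by injector and order to look for a pattern.

1. Have one person inject, using a fresh insulin syringe, about 5 to 10 µl/g, and the lower right abdomen with the head tilted down. Record any leaks.
2. Reduce stress by handling mice for several days beforehand, allowing two hours in the room and bleeding without restraint. Check for fighting.
3. Dilute insulin in saline with 0.1% BSA, because it sticks to plastic, particularly if later mice respond less.

Retest after a week. If different mice fail, it is technique. If the same ones do, check their weights and fasting insulin. Set exclusion criteria beforehand and keep rescue glucose ready.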